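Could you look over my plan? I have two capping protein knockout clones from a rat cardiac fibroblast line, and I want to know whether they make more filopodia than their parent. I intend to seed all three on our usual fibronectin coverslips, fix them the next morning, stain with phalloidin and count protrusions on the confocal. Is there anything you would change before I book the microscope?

Add bare glass and poly-L-lysine as your main test surfaces. On fibronectin, fibroblasts lacking capping protein can build excess stress fibers and focal adhesions without gaining filopodia, so your plan risks a false negative. Seed the parent and both clones sparsely on all three surfaces in identical serum, and fix gently. Subtract the parental mean filopodia count from each clone's mean on the same surface, then compare those differences. On the weakly adhesive surfaces, film live cells to exclude retraction fibers. The evidence is thin and comes from mouse cells, so let this comparison decide for your rat line.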